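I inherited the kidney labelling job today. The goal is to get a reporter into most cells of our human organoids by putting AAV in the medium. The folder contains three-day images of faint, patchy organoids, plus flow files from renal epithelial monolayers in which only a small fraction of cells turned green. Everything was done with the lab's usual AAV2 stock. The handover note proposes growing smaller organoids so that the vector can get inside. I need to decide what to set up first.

The monolayers are dim too, so thickness can't be the whole explanation. I should question the capsid first. AAV6 is my best bet, since it can label most cultured human renal epithelial cells within three days where AAV2 misses most. I'll run both with identical cassettes at 100,000 vector genomes per cell, plus no-vector wells, and count positive live cells at 72 hours. There isn't much organoid evidence, so I'll also section some to see the cores. Changes to size, dose or timing can wait until I have that answer.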